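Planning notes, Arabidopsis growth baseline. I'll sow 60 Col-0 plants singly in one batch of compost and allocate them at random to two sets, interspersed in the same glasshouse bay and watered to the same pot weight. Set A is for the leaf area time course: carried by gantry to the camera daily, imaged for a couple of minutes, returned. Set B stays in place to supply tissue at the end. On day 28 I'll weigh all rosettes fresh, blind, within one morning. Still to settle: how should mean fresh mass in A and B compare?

Only A gets moved, and Arabidopsis can grow less when mechanically stimulated. Appreciable stunting, though, generally takes repeated brushing, bending or sustained shaking. One gantry trip a day carries the pot with nothing touching the leaves, so the stimulus is slight beside the draughts and watering that both sets receive. A few minutes away also costs roughly 1% or less of the day's light.

Mean fresh mass should therefore be essentially the same in A and B. With 30 plants each and plant-to-plant variation of roughly 15–20%, a chance gap of about 5% either way would be unremarkable. I'll keep the design and treat A's growth curve as representative of B.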